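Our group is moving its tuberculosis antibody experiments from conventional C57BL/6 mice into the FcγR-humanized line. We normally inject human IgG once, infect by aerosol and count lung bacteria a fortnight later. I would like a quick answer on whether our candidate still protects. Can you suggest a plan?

A quick readout could wrongly suggest that your candidate has stopped working. Humanized controls can have lower lung counts than conventional mice after a fortnight, leaving less room for protection to show, although they catch up by roughly week four. Count at three weeks instead. Inject 50 μg intraperitoneally the day before infection and top up with the same amount on day 10. Anti-human antibodies are not expected to rise until weeks four to five. The best day is not firmly established, so make sure your humanized controls lie well above the detection limit.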